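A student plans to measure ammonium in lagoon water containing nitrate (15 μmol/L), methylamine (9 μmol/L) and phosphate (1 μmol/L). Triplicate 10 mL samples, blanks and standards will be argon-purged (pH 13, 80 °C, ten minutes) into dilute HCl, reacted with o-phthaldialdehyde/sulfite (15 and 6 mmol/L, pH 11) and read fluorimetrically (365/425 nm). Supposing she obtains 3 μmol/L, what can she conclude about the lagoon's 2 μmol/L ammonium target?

Suppose we report an exceedance wrongly, despite perfect blanks and standards. Something present only in the lagoon water must then have reached the trap and fluoresced. Nitrate and phosphate stay behind, and nothing here reduces nitrate to ammonia. Methylamine, however, is neutral and volatile at pH 13, so we should expect it to travel with the ammonia.

How much signal would it need to give? To turn 2 μmol/L into 3, our 9 μmol/L of methylamine must respond about 11% as strongly as ammonium, mole for mole. With a thiol reagent, that would be a serious worry. With sulfite and detection at 365/425 nm, the chemistry strongly favours the ammonia product. Allowing a rough 1 to 3% response, we add only 0.1 to 0.3 μmol/L. Nor will methylamine break down to ammonia under these conditions, or exhaust millimolar reagents. A methylamine-only standard would readily confirm its small contribution.

We can therefore take the result as approximately 3 μmol/L ammonium. Provided her triplicates agree well within the 1 μmol/L margin, she can conclude that the sampled water exceeds the target by about 50%.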